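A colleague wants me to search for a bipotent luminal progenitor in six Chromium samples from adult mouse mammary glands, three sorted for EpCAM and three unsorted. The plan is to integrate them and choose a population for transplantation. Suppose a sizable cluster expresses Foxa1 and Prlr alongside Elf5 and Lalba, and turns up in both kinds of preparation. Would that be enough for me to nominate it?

It would not, and my starting assumption should be suspected doublets. Some clusters with this mixed identity in adult mouse mammary droplet data have the signatures of two cells sharing a barcode, in sorted and unsorted material alike. I might be tempted to argue that mine is too big, but such clusters can imply an overall doublet rate several times the roughly 10% or less expected from loading. That figure covers only cells that meet by chance. The excess likely comes from neighbors that never came apart.

I'll work in this order.

1. I'll postpone integration and cluster the six samples individually, looking for mixed clusters with elevated transcript and gene counts and no gene that sets them apart.
2. I'll score the cell cycle, because proliferating luminal cells have high counts too. Any cluster with its own markers, such as Mki67, or with singlet-level counts stays.
3. I'll run DoubletFinder and see whether its calls pile up in the candidate. A 20% expected rate is a workable choice, with pN = 0.25 and pK selected for each sample.
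4. If it is still suspect, I'll take the mean normalized profiles of the hormone-sensing cells, H, and alveolar cells, A, and calculate (H + A)/2 for every gene. A correlation of at least 0.99 between this synthetic doublet and the candidate's mean is my working threshold. Related cells correlate strongly regardless, so I'll also try H and A alone.
5. I'll remove only clusters that combine high counts, no distinguishing markers, concentrated calls and a mixture match. I'll report them as putative doublets, since a real RNA-rich intermediate could match too. Then I'll merge the samples and repeat at 10%.

Before any claim of an intermediate, we should stain some loading suspension for nuclei, Foxa1 and Elf5, and count double-positive objects under the microscope. Attached pairs point to doublets, while single cells support co-expression. I'll ask for that aliquot now and hold the nomination until both checks are done.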